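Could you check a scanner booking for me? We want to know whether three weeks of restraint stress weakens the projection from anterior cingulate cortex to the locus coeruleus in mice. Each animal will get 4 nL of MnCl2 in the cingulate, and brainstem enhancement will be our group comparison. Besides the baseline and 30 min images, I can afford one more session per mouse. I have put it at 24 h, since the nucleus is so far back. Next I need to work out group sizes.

Move that session to 6 h before sizing your groups. At roughly 5 mm/h, manganese covers an 8 mm route in under two hours. The small deposit then empties, so the locus coeruleus is fading by 24 h, while the nearer pallidum and nigra keep gaining, possibly through relays. A late comparison could confuse clearance with projection strength.

Calculate 100 × (S(6 h)/S(30 min) − 1) from normalized regional intensity S, and check for spillover from the fourth ventricle. Timing evidence is thin and stress might alter transport, so pilot both delays in each group.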